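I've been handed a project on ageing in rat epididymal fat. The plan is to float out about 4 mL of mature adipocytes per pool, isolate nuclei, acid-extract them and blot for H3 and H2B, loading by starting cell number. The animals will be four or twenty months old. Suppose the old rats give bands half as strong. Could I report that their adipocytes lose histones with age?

Between the cells I count and the signal I read lies a purification of unknown efficiency. A comparison across such a gap works only if both groups lose the same share. Otherwise a difference in recovery passes for biology.

My uncertain step is the nuclear isolation. With human white adipocytes it can give low yields that change from one tissue sample to another. Since the cause is unknown, I can only suspect the same in rats, and can't say which age would suffer more. If it were the old cells, I would be reporting a preparation loss as ageing.

So I'll try bypassing the nuclei. For human cells, that can double or triple the protein while leaving it about 60–70% histone. I'll Dounce whole cells in 0.33 M sulfuric acid, remove the oil after 10 minutes at 250 × g, and extract pellet and aqueous phase together for 2 hours at 4°C before ultracentrifugation. At each age I'll blot equal cell equivalents of whole cells, direct extract and nuclear extract. If direct extraction recovers most of the histone at both ages, I'll use it for the comparison.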